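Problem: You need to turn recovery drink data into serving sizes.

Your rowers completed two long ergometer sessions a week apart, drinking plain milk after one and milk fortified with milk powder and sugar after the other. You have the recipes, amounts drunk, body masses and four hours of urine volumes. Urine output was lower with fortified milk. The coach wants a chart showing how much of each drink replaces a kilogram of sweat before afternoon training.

Establish how much water left in stool after each drink before calculating any servings. After hard exercise, concentrated milk can be malabsorbed even by rowers who normally tolerate lactose, and unabsorbed sugar holds water in the bowel. Intake minus urine counts that water as retained, so your chart could prescribe too little.

Ask each rower about bowel movements, including diarrhoea later that day. Label the existing retention figures as upper bounds, and state what would erase the difference. For example, one extra 700 g loose stool per five rowers cancels about 120 ml of mean urine savings.

To settle the chart, repeat the sessions and weigh stools, entering zero when none is passed. Calculate:

Retained water = water consumed − urine − (stool mass × water fraction) − sweat and respiratory losses.

Water consumed is drink mass minus solids, plus water from anything else taken. Compare drinks within each rower at fractions from 0.75 to 0.90. If the ranking flips, report it as unresolved and give fortified milk no credit for better retention. The evidence is too thin to supply a standard correction.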